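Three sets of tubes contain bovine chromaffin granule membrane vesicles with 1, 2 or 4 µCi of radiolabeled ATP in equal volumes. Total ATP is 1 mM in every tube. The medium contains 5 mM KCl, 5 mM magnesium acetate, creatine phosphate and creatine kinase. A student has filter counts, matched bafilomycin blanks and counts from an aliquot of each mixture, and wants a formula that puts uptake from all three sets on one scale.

Begin with how a count arises. The transporter handles labeled and unlabeled ATP alike. If m milligrams of vesicle protein take up U nanomoles per milligram, and the mixture has specific activity S in counts per minute per nanomole, the filter reads

C = S × m × U + B,

where B is the signal that does not depend on the pump.

Next, ask whether U should differ among the sets. Changing the ATP concentration would alter substrate supply and move the chloride optimum, requiring a fresh chloride titration. Here total ATP is 1 mM throughout, and only the labeled fraction varies. The optimum stays put, and the ordinary isotope calculation holds.

Obtain S by dividing each aliquot's counts by the nanomoles of ATP it contains, at the same counting efficiency as the filters. Take B from that set's own blank, since background also grows with label. Then calculate

U = (C − B) / (S × m).

Doubling the label doubles both net counts and S, leaving U unchanged. For equal incubation times, the sets can be compared directly and pooled.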